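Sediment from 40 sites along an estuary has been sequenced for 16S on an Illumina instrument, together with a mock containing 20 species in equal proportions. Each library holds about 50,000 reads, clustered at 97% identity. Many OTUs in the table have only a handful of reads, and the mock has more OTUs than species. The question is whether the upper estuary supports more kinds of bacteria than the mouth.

An organism contributing a fraction p of the amplicons yields about 50,000 × p reads. Each mock member therefore yields roughly 2,500, whereas a sediment organism at 0.05% yields 25. Chimeras and contaminants can also yield tens of reads.

It follows that a threshold of 100 reads per library could clean the mock perfectly while deleting real sediment organisms below about 0.2%. Abundance separates truth from error in the mock only because it has no rare members. Matching its richness cannot justify raising the cutoff.

Filtering should thus begin gently. Discard OTUs totalling one or two reads, then provisionally those totalling under 0.00005 × all reads, here about 100 across the entire table. That coefficient is conventional. An OTU confined to one of N equally deep libraries needs N × 0.005% there, so lower the cutoff if credible, locally abundant OTUs disappear.

Any remaining several-fold excess must be tackled at its source. Check the mock's extras for mosaics and matches to other libraries, and replace uclust, if used, with UPARSE, mothur or a denoiser. Since true sediment richness is unknown, compare rarefied sites across several cutoffs.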